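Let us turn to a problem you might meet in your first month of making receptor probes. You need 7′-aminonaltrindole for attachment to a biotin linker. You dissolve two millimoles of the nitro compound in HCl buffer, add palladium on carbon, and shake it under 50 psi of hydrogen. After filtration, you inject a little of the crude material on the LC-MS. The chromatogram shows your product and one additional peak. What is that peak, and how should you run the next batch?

Most of you would look two mass units above the product, expecting that the ether bridge has opened. That search can miss the answer, because the acid can supply chlorine. You can get a monochlorinated amine here, even though palladium and hydrogen are familiar tools for removing aryl chlorine.

Begin in positive mode. Your amine is at 430.21, and leftover nitro compound is at 460.19. Add 33.96 to the amine and extract 464.17. Now look for 466.17, coeluting at about one-third the intensity. The pair should normally separate from your product. Be wary of negative mode, where an ordinary chloride adduct of the target also gives 464 and 466. Then check +16 for hydroxylamine and +2 for over-reduction.

To locate the chlorine, isolate the byproduct and take a proton spectrum. The probable site is C-1 or C-2, which would leave a one-proton singlet in place of the two phenol-ring protons near 6.6 to 6.7 ppm. Integrate it, because the parent's two protons can already look like a singlet. Remove this material before adding your linker, since its amine also reacts.

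For the next batch, the essential change is to leave out HCl. Keep Pd/C if you like, but use acetic acid and the free base. Alternatively, dissolve the substrate in ethanol, about 20 mL per mmol, add wet Raney nickel in portions, and add about eight equivalents of hydrazine dropwise. Stir vigorously under nitrogen at room temperature, letting gas escape, for about an hour as the yellow fades. Filter through Celite and wash with ethanol, methanol and hot methanol. Keep that cake wet, because it is pyrophoric.

The evidence for chlorination is qualitative and confined to this substrate, and its position and mechanism remain unproven. Measure it in your own crude, and do not expect it without a chlorine source.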